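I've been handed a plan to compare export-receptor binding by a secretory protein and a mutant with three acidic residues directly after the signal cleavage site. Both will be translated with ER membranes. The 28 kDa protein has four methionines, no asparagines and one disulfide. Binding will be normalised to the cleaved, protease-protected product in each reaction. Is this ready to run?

Unequal translation is the obvious worry, but normalising to processed product covers it.

I'm more interested in whether the altered stretch serves a second purpose, because a mutation that removes two functions makes the intended one look too important. Acidic residues at this spot can stop a closely following sequon from being glycosylated, even though cleavage is normal. A binding difference then has two possible sources. Reports are inconsistent, so with such a protein I'd check using glycan-free standards and Endo H.

That problem requires an N-linked glycan on the wild type, however, and those are attached to asparagine. This protein has none, and the substitution adds none. Neither construct can be N-glycosylated, so they cannot differ in that respect. I'll skip the extra standards and digestion, translate the pair side by side, and compare normalised binding as planned.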